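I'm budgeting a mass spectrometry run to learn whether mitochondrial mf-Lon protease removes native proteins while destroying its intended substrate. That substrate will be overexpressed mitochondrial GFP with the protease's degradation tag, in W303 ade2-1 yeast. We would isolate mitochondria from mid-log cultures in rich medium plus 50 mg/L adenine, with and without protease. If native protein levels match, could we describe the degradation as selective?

That claim needs samples in which the intended substrate has actually fallen. In your strain, tagged GFP is visibly depleted only after adenine becomes limiting. Your proposed cultures would retain it, and matching proteomes would not show what else is lost when it goes.

Grow the reporter strain with and without mf-Lon, plus a protease-only strain, to OD600 1.2–1.5 in 50 mg/L adenine. Wash each and resuspend at around OD600 3 in minimal medium with 1% glucose, giving half 50 mg/L adenine and half 2 mg/L. After about four hours, confirm that GFP is lower in the low-adenine protease culture than in its protease-free counterpart, then isolate mitochondria.

Compare strains within each medium, so that changes caused by starvation aren't blamed on the protease. Keep the high-adenine samples too, since persistent GFP doesn't prove that other proteins are spared there. The protease-only strain shows which changes occur without a tagged substrate.

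Budget for replicates in both media, and base the selectivity claim on the samples with confirmed GFP loss.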